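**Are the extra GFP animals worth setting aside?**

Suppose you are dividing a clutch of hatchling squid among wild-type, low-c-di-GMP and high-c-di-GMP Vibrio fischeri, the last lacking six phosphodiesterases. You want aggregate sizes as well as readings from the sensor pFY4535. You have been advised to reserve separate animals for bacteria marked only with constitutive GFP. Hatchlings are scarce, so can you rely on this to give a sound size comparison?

Yes. With constitutive GFP, the high strain forms aggregates, and they are larger than the low strain's. With pFY4535, it yields small, diffuse groups. Reporter burden and plasmid loss are among the possible causes, but the separate label supplies a reference whatever the explanation. It secures the morphology, although it does not recover that strain's host c-di-GMP reading.

1. Allocate GFP animals to all three strains first, using pVSV102. Each needs its own reference, because agreement in wild type cannot vouch for a mutant.
2. Give GFP and sensor animals equal doses and image both at 3 hours, so that neither dose nor timing confuses the comparison.
3. Score aggregate area and number in the GFP animals. Keep zero counts, since dropping them inflates aggregation.
4. Use sensor ratios only for strains whose two versions agree in area, number and compactness. Agreement makes those aggregates usable, without proving the sensor accurate.
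5. Spend the remaining hatchlings on wild-type and low-strain sensor groups. The high strain's distortion is expected, so report its GFP morphology with no host sensor value.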